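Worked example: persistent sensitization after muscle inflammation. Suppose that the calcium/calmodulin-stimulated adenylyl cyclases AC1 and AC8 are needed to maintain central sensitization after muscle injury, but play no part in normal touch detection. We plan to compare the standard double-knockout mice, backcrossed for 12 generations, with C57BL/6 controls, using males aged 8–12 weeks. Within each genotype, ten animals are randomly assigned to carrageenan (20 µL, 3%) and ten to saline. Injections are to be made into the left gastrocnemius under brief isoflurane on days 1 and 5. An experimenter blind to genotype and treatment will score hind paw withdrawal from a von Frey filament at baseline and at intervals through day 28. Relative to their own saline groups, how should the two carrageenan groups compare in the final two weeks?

Withdrawal from a von Frey filament requires skin afferents to detect force, spinal circuits to relay it, and the limb to move. Because carrageenan goes into the gastrocnemius while the filament touches the paw, increased responding mainly reflects secondary hypersensitivity, a reasonable readout of central sensitization.

Lingering peripheral inflammation could give a similar signal without the cyclases. To erase the genotype difference, however, it would have to sensitize paw afferents directly, nine to twenty-three days after the last small injection into the calf. That is unlikely. Continuing input from the muscle is more plausible, but it still needs central amplification to alter responses from the paw, and that is the step assumed to require AC1 and AC8.

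Conversely, the knockouts could seem protected because they respond poorly, or because an injured calf hampers withdrawal. Normal touch detection is given, twelve backcrosses leave little background difference, and baseline readings and saline groups would reveal any general difference in responsiveness. A misleading motor deficit would thus have to be specific to injured knockouts and last for weeks, which nothing here suggests.

If the cyclases were unnecessary for maintenance, both carrageenan groups would remain similarly hypersensitive relative to saline. If the injections produced no lasting sensitization, the wild types would recover too. Both outcomes are distinguishable from the predicted one.

In the final two weeks, carrageenan-treated C57BL/6 mice should therefore still withdraw more readily than their saline controls, most clearly on the injected side, while carrageenan-treated double knockouts should be at or near their own saline level. The knockouts may show early hypersensitivity, since a requirement for maintenance does not exclude normal induction. The expected result is a genotype-by-treatment interaction, with a much smaller or absent late carrageenan effect in the knockouts.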